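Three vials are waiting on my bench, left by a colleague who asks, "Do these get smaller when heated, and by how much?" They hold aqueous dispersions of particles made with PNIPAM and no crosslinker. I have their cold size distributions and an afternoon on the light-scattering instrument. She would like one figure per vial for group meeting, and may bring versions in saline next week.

Any figure I give needs a heating rate attached. Without crosslinks, quicker warming yields smaller particles, and lingering in water won't even things out. Inching upwards might show almost nothing.

I'll read at 25 °C, head nonstop for 60 °C at no less than 10 °C/min, and reread half a minute later. My answer is 100×(1 − hot diameter/cold diameter), at the rate achieved. Pinpointing the transition gets its own stepwise run. Saline samples can keep clumping for hours, so I'll catch them early and list the medium and minutes since heating.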